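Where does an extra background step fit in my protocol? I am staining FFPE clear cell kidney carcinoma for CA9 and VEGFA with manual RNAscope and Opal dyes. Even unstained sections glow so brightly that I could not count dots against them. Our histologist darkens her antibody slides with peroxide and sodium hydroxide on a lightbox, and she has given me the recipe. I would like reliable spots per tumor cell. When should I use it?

RNAscope spots grow from amplification trees that, once assembled, tolerate this bleach well enough for counting. So hybridize, finish AMP1–3 and rinse in PBS. Then give the slides 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Rinse thoroughly in sterile deionized water and wash buffer before the first HRP reagent. Bleaching before hybridization impairs staining, probably by degrading RNA, while bleaching last endangers the dyes. The evidence is only qualitative, so check PPIB and dapB on bleached and unbleached neighboring sections.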